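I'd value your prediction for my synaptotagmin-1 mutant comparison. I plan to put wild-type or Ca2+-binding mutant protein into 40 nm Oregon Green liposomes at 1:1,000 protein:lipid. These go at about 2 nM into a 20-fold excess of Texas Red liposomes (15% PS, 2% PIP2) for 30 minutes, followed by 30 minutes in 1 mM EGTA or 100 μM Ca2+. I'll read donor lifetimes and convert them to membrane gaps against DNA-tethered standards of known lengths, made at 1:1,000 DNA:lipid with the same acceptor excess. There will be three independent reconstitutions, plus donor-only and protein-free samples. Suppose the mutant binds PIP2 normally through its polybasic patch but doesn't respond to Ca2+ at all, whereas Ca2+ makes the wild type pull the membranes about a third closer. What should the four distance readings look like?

Your signal starts with donors spread over both leaflets, and only those near an attached acceptor liposome are appreciably quenched. The final distance therefore depends on contact number as well as gap. Could Ca2+ simply recruit more acceptors? A 40 nm liposome has roughly 12,000 lipids, hence about a dozen proteins, some facing inward. With acceptors at 40 nM, encounters are plentiful, and polybasic binding to 2% PIP2 should bring tethering near its limit within the first 30 minutes. Mimicking a one-third closure would take a large rise in contacts, probably around twofold, for which there is little room. Your mutant binds PIP2 normally, and the standards share the tether density and acceptor excess, so residual differences should mainly affect absolute distances.

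The dye could also move into acceptor membranes through fusion, but synaptotagmin without SNAREs should cause little of that at 100 μM Ca2+. Your protein-free samples cover direct Ca2+ effects on the lipids.

I expect three similar readings and one shorter one. Wild type in EGTA, mutant in EGTA and mutant in Ca2+ should share one gap, with lifetimes below the protein-free value. Wild type in Ca2+ should have the shortest lifetime and read about two-thirds of that gap, for example 4 nm against 6 nm.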